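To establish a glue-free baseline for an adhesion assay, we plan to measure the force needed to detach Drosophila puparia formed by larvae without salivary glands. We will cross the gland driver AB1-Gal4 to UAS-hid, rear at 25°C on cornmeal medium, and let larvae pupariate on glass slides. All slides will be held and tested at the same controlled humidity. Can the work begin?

Variable dampness is the familiar worry in adhesion measurements, but humidity is controlled here.

Less obvious is that an irreversible treatment is being aimed by one supposedly exclusive marker. Such markers are frequently shared with cells outside the original survey, which then receive the same treatment. When astrocytes are captured from young mouse brain with antibody beads, many myelin-forming cells are captured too, probably because they bear the same surface protein.

In our cross, anything that AB1 captures is exposed to hid. No larvae survive, probably because the driver is also expressed in vital tissues. The slides would stay empty, and we might abandon the baseline in the mistaken belief that glandless animals cannot pupariate. Substituting C147, T155 or 34B gives the same outcome.

Change both the driver and the food before beginning. Obtain hsp70-Gal4, checking that it is GawB-derived, and omit the heat shock, because this construct is already active in larval glands. Establish with nuclear GFP that fluorescence is confined to the glands in each instar. Rear the hid progeny at 25°C, staying below 30°C during every transfer, as heat can activate Gal4 throughout the animal. Replace the cornmeal with freshly mixed yeast paste, kept moist, and confirm that wandering larvae lack glands before moving them onto the slides.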